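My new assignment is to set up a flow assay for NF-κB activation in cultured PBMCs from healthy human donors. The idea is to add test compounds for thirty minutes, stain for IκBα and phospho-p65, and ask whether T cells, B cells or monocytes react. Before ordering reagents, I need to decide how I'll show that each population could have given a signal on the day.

I need two separate stimuli. My reflex would be PMA plus ionomycin across the board, yet PMA on its own already switches on NF-κB in essentially all T and B cells here. Monocytes are the gap, since they don't respond robustly to PMA. LPS activates them strongly, though it won't move the lymphocytes in half an hour.

Every donor therefore gets 30 minutes at 37°C with vehicle, 50 nM PMA, or 100 ng/mL ultrapure LPS. Against each population's own vehicle baseline, I'll judge T and B cells by PMA and monocytes by LPS.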